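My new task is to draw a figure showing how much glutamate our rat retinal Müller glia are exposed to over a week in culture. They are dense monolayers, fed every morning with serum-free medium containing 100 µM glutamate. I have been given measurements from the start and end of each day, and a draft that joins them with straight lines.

These numbers arise from transporters draining a small supply, and an empty endpoint cannot tell me when it emptied. Astrocyte-like glioblastoma monolayers can clear 100 µM within about 3 hours, so straight lines could greatly exaggerate exposure. I'll pencil in a brief daily spike followed by 21 hours near zero. Published findings vary, and my cells are different, so I'll check at 0, 0.5, 1, 2, 3, 6 and 24 hours against cell-free wells and plot that curve. Any uptake rate I quote will come from its early slope.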